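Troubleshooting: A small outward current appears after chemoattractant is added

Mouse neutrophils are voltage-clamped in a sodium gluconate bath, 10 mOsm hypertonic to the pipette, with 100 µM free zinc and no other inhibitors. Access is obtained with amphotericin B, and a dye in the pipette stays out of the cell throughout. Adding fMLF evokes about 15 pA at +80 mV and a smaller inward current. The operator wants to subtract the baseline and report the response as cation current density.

Baseline subtraction is appropriate here. It becomes misleading when a neutrophil is dialysed through a ruptured patch. Dialysis turns on the LRRC8A anion current within minutes, even in a mildly hypertonic bath, and gluconate carries enough of it to inflate a small outward signal. Such recordings call for a blocker such as NPPB.

These cells, however, are accessed through amphotericin pores, and the excluded dye shows that the patch has stayed intact. Under those conditions the anion current is essentially absent. Adding NPPB would only risk disturbing the channels being measured.

Continue with the usual analysis.

1. Confirm that seal and access resistance were stable, and correct voltages for the junction potential.
2. Average several sweeps just before fMLF and subtract them from the average at the response peak.
3. Divide the difference by cell capacitance to obtain pA/pF.
4. Compare the result with vehicle applications at matching times.

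Zinc already suppresses proton current. As usual with fMLF, remember that NADPH oxidase electron current can contribute to the inward signal.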